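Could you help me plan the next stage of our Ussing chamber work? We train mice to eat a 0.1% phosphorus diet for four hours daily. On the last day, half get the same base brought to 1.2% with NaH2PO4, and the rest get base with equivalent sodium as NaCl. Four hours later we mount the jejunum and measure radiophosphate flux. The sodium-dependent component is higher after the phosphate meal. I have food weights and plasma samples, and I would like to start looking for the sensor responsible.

Before searching for a sensor, find out whether phosphate is the stimulus. Your supplement adds about 355 mmol of dihydrogen phosphate per kilogram, and some 80% of that gives up a proton at blood pH. The test meal therefore carries acid that your NaCl meal lacks. Using chambers instead of vesicles does not help, because the exposure happened in the animal.

1. Make a high-phosphate diet at the same pH as the control. Estimate the dibasic molar fraction as 1/(1 + 10^(pKa − pH)), taking pKa as about 7. For pH 7.2, begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram of diet.

2. Slurry each finished diet in water in exactly the same way and measure its pH. Adjust the base and the blend until they agree. Leave your original acidic diet as a third arm.

3. Balance sodium and potassium across the arms, or add controls. The blend brings nearly 2% potassium. Measure urine pH and blood bicarbonate too, since matched food can still produce different acid loads.

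4. Run all three arms together, with identical meal times, sampling intervals and chamber buffers.

5. Calculate the phosphorus eaten on the switch day. Animals may eat considerably more of the low-phosphate food.

6. Confirm that urinary phosphate rises and renal uptake falls. Keep flux as your intestinal endpoint, because transporter abundance may not follow it.

If flux rises only with the acidic meal, the formulation is implicated. If it rises with both high-phosphate meals, you have good grounds to pursue a phosphate sensor.

The rise reported in rats on acidic diets has not been reproduced with pH-matched diets, but that evidence is limited and indirect, other laboratories' results are mixed, and no mechanism is established. Your three arms will show what holds in your mice. Until then, describe your finding as a response to a NaH2PO4-supplemented meal.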